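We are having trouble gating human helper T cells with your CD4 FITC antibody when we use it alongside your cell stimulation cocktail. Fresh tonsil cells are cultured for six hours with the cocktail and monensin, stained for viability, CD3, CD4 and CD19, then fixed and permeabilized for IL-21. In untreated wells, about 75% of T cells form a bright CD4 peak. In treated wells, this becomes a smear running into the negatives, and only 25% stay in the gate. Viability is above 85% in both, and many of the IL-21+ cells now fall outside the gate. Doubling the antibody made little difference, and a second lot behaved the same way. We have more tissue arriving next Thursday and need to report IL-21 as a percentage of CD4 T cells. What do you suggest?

We suggest adding CD8 to your panel and gating helper cells as live, CD19-negative, CD3+ CD8-negative events. Stimulation cocktails of this kind typically contain PMA, which makes human T cells internalize and degrade CD4. That explains why neither more antibody nor a second lot helped.

Use the same gate for treated and untreated wells. It will include some double-negative and gamma delta T cells, so keep CD4 FITC in the panel and check what proportion of the gate is CD4+ in each donor's untreated sample. In tonsil, it should be the large majority. Report the result as IL-21+ cells among CD3+ CD8-negative T cells, with that purity stated.

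If you need a gate based on CD4 itself, there are three options:

- Stain CD4 after permeabilization, alongside IL-21, to detect the internalized protein. This is the easiest change, but recovery may be partial and the clone must recognize fixed CD4.
- Isolate CD4 T cells by negative magnetic selection before stimulation, check purity, and then gate on live CD3+ cells. This is the most dependable choice if the denominator must strictly be CD4 T cells.
- Shorten stimulation to four hours, or use separate reagents with PMA at 5 to 10 ng/mL and ionomycin at 1 µg/mL. This may preserve some CD4, but check that IL-21 holds up.

Before Thursday, compare surface and intracellular CD4 staining on spare tonsil cells or PBMCs, with and without stimulation, including CD8 throughout. If intracellular staining brings the treated CD4 frequency close to the untreated value, you can gate on it directly. CD3 can also dim, so keep that gate generous. Freezing some of the new cells will give you a repeat if needed.

Please don't report the existing percentages from the CD4-bright gate, as it excludes many responders. Those files can still provide IL-21 as a percentage of total CD3+ T cells.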